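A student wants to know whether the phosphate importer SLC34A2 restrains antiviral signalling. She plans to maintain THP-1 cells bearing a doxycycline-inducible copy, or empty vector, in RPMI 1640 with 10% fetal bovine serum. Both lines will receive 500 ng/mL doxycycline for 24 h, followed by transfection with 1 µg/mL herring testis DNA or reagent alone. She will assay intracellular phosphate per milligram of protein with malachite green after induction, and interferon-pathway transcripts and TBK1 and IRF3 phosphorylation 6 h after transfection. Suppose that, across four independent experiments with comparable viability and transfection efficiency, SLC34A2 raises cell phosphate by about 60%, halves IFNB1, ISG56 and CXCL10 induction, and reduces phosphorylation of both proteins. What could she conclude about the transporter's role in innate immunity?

Doxycycline can disturb mitochondrial function, and transfection itself stresses THP-1 cells, so either might alter interferon induction. Both lines receive the same treatments, however, and viability and delivery are comparable, leaving neither a plausible source of a twofold difference. The agreement between three transcripts and two phosphorylation events also argues against a simple normalisation artefact.

The medium deserves consideration because RPMI contains roughly 5 to 6 mM phosphate, about five times the plasma concentration. That would matter if the effect depended on an unusually rich supply. SLC34A2 is a high-affinity carrier, though, and should be close to saturation at either concentration, so transporter abundance probably governs the extra uptake. The medium could influence the size of the effect, but it does not invalidate the comparison.

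The more substantial limit is what induced expression can establish. SLC34A2 is mainly an epithelial transporter, and the induced amount may far exceed anything present in monocytes. Producing a membrane protein in quantity could affect the ER and Golgi, through which STING must travel, and this carrier also imports sodium. Empty vector controls for neither, so the 60% rise in phosphate could accompany the suppression without causing it.

She could conclude that increased SLC34A2 expression raises cell phosphate and dampens the response to cytosolic DNA in THP-1 cells, most likely acting at or upstream of TBK1 activation in the cGAS–STING pathway. This supports her hypothesis as a gain-of-function result. Attributing the effect to transport would require a transport-dead mutant with matched expression and localisation, supported by phosphate restriction. Claiming a normal role in antiviral immunity would require loss of function in cells that naturally express the transporter, together with a viral challenge.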